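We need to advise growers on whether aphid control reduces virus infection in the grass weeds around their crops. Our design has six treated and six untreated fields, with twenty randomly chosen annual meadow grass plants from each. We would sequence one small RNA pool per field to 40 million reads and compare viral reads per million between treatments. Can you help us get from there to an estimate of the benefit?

Base the comparison on plants tested individually by RT-PCR. Viral reads can differ a thousandfold between grass pools with similar shares of positive plants, so your proposed measure can invent a benefit or hide one. Even deep libraries can miss over half of RT-PCR detections, including pools where most plants are positive, likely because some infected plants yield very little viral small RNA. Your strongest library cannot set a detection limit for the rest.

1. Freeze spare tissue from all 240 plants, extract each separately, and pool aliquots by field.

2. Sequence the pools and make one candidate list from all twelve. One workable filter is any two of a contig, over 200 reads per million, and over 60% genome coverage. Reads per million is mapped reads, counting duplicates and allowing one mismatch, divided by total sequenced reads, times one million. Carry forward viruses that meet just one criterion too.

3. Test all twelve pools for every candidate by RT-PCR, whatever their libraries show. Run a positive control and an extraction blank. Sequence the products, since host sequence can produce a band of the right size.

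4. Re-extract the plants behind surprising positives. Bands that do not repeat may be contamination. Detecting an insect-associated virus does not establish that it replicates in the grass.

5. Test all twenty plants in each RT-PCR-positive pool. For each virus and field, report positives divided by twenty, with a binomial interval. Record pools negative by both methods as not detected by either.

6. Compare these fractions between the six treated and six untreated fields, using the field as the replicate and including fields with no detection.

Advise the growers from that difference and its uncertainty, and leave reads per million out of the benefit estimate.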